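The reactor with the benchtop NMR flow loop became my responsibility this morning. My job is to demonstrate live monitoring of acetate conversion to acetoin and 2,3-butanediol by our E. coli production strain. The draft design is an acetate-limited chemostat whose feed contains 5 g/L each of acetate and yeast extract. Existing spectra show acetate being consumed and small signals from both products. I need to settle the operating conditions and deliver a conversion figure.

Unlabeled spectra cannot tell me where product carbon originated, and this feed delivers fresh extract forever. That alone could sustain nearly the entire signal. A run without acetate would diagnose the trouble, yet leave me with little conversion to display.

I would rather rebuild the run around buffered minerals, trace metals and vitamins, charged initially with 5 g/L acetate and 0.88 g/L aspartate. The vitamins stay, since reactor yield can roughly halve without them. I also want to try a ΔldhA ΔadhE host, however well we sparge.

Substrate-limited continuous operation tends to produce poorly, so I am switching to pulsed fed-batch. After two passages in that medium, washed exponential cells go in at OD600 0.5, 30°C and pH 7. Whenever acetate runs low, I bring it back to 4 g/L without more aspartate.

My reported figure will be summed diols, minus those from an acetate-free twin run, over total acetate consumed. Around 0.08 g/g is plausible, though poorly established outside E. coli W. Beforehand, I should titrate aspartate down to zero in paired flasks and check the NMR's sensitivity against HPLC.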